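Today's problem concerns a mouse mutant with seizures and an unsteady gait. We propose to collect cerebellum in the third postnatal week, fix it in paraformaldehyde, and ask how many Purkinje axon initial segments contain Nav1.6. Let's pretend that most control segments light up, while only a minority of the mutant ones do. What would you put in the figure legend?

Hold off on the word "loss." Change the protocol and a gap like ours may disappear, with practically every segment positive in both groups. A count tells you only which segments cleared that stain's threshold.

So try glyoxal with a different antibody first, then complete the comparison of both fixatives with both antibodies. Take at least three mice per genotype, blind yourself, and measure unsaturated brightness alongside the count, because equal counts establish neither equal amounts nor normal currents. Until that is done, write "fewer segments detected with this stain."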